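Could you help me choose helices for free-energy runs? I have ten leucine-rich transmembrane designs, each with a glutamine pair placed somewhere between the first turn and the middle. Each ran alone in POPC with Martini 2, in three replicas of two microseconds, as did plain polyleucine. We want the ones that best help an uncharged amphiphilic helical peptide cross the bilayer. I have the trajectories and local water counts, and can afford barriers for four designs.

The usual choice would be the four wettest helices, but that could discard your best ones. Water entry peaks with polar residues at intermediate depth, while the barrier generally keeps falling as they approach the midplane. Central residues ease crossing by depleting lipid tails without admitting water.

Drop any design that leaves the transmembrane state. For the rest, compute T, the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the membrane center vertically. Compute W for water beads, using 2.5 nm and 2.0 nm respectively. Plot T(polyleucine) − T(design) and W(design) − W(polyleucine) against glutamine depth.

Rank by tail loss, letting water separate close candidates. Counts may differ by just a few percent, so compare the gaps with replica errors and favor deeper pairs where they are unresolved.

Spend your barrier calculations on the top three and the wettest remaining design. You need that check because this ranking is not a validated score, and results from different labs are mixed.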